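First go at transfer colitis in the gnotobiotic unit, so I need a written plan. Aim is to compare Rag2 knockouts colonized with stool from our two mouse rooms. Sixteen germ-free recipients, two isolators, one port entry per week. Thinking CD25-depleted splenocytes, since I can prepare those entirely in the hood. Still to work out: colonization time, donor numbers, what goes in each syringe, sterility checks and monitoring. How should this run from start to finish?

I'd colonize for four weeks, then transfer magnetically purified naive CD4 cells. That also stays entirely in the hood, whereas CD25-depleted splenocytes carry residual Foxp3+ cells and B cells that can rebuild regulation in a large graft. If you keep the splenocytes, pilot about 2 × 10^7 per mouse (3 million CD4 cells) with histology at week four, since doubling that dose can prevent colitis and the threshold may vary with flora. The plan below uses naive cells.

1. At week minus five, confirm germ-free status and allocate eight age- and sex-matched mice per isolator, across at least three cages. Stock scales and supplies, and rehearse a cell entry, since sterilant contact time delays injection.
2. At week minus four, pool fresh stool from several cages per room, at roughly 100 mg/mL in reduced PBS. Gavage 200 µL, one room per isolator, and repeat at the next entry. Freeze aliquots in glycerol.
3. At week minus one, collect pellets for 16S sequencing and Helicobacter PCR.
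4. On day zero, a port day, aseptically harvest spleens from five or six sex-matched, syngeneic donors, expecting roughly 3 million naive cells each. Use a negative selection kit that removes CD25+ and CD44-high cells. Make one pool, aiming for over 90% viability and naive purity, with under 1% Foxp3+.
5. Give six mice per isolator 5 × 10^5 cells in 200 µL PBS intraperitoneally, and two PBS alone to reveal inflammation from the flora itself. Enter cells in sealed tubes with 30% spare, keep them cold where possible, and inject both isolators within a few hours.
6. Culture leftover cells and buffer aerobically and anaerobically, and save some for 16S PCR. Results arrive after injection, so test a practice prep first.
7. Record weight and stools twice weekly, then daily once signs appear. Export pellets weekly for lipocalin-2. Agree on humane endpoints, typically 15 to 20% weight loss or poor condition, and arrange euthanasia between port days.
8. Around week eight, harvest both groups together for blinded histology, colon weight-to-length ratio, lamina propria flow and repeat sequencing.

Room and isolator are confounded in this design, so repeat with fresh stool and swapped isolators before attributing a difference to the rooms.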